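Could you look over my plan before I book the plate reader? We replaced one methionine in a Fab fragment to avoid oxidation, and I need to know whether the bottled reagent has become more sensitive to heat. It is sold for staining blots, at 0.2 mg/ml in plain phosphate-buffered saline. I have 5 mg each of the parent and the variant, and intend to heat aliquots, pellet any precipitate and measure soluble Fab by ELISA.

Your bottle holds only dilute Fab in saline, so saline is the right test medium. Adding a crowder such as Ficoll matters when the result must apply to a cell's packed interior, where a variant can show a weakness that buffer conceals. Nothing crowds your reagent, so proceed as planned. Heat both fragments at 0.2 mg/ml for two hours across a temperature series, in triplicate, then chill, spin and assay. Normalize each to its 4°C control, fit the midpoints, and report variant minus parent with a confidence interval.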